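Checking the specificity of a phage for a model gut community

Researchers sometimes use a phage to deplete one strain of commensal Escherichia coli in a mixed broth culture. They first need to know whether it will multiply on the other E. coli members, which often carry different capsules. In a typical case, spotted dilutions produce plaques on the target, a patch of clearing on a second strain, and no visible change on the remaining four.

These plates cannot establish specificity in broth. In Acinetobacter baumannii, strains showing no plaques may still amplify a phage in liquid, even without reduced growth. Whether this extends to encapsulated E. coli is uncertain, and Salmonella can appear more susceptible on agar, so each strain should be tested directly.

The target serves as the essential indicator because it displays plaques. Each other strain is diluted 1:100 from overnight culture into triplicate 6 ml volumes of LB containing about 10^4 PFU/ml. Cultures are shaken at 37°C for three days and diluted 1:100 daily. Filtrates collected before each dilution and at completion are titred on the target. Controls contain phage with the target, phage only and bacteria only.

After k transfers, residual input cannot exceed the initial titre divided by 100^k, here about 1 PFU/ml. Consistently detectable titres well above this, with clean controls, identify an additional host. Disappearance means no infection was detected, provided the target amplified the phage. Late or unreplicated increases may reflect mutants and require a repeat from the original stock.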